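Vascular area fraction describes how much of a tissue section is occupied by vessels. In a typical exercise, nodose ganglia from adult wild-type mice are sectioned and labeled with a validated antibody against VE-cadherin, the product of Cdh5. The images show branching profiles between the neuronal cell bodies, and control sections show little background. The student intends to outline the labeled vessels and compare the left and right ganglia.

A Cre reporter records a cell's ancestry, whereas an antibody detects protein present at fixation. This distinction determines whether a label based on Cdh5 needs special handling in a sensory ganglion.

With constitutive Cdh5-Cre (JAX 033055), nearly all nodose and lumbar dorsal root neurons undergo recombination, probably because the promoter is briefly active during their development. The reporter stays on for life and inflates the apparent vascular area. Such crosses call for neuronal counterstaining and, where appropriate, comparison with Tie2-Cre, which spares dorsal root ganglion neurons.

The present sections come from wild-type animals and are labeled by antibody. They contain neither Cre nor a reporter, so past promoter activity leaves no fluorescent record. The standard measurement applies.

Outline the ganglion, set a consistent threshold using the controls and delineate the stained vessel profiles. Divide their total area by the ganglion area. Average evenly spaced sections from each ganglion, then compare the left and right values as pairs, with the mouse as the experimental unit.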